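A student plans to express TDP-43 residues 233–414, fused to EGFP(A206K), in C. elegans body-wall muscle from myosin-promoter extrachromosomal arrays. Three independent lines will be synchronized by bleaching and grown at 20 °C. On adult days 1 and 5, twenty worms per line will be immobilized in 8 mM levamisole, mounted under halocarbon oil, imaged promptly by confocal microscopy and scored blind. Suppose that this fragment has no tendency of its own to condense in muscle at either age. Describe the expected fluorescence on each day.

The myosin promoter drives expression in body-wall muscle, and EGFP reports where the fusion protein sits. A soluble protein fills the available space, whereas a condensing one forms bright foci. Could the tag form foci itself when overexpressed in ageing muscle? EGFP is highly soluble, and A206K disrupts its weak dimer interface, so this is very unlikely by day 5. Prompt imaging also leaves little time for mounting stress to alter the pattern.

On day 1, expect smooth, diffuse green fluorescence in the spindle-shaped muscle cells of all four quadrants, perhaps with faint striations where the myofilaments exclude protein. The fragment lacks TDP-43's nuclear localization signal, so it should fill the cytoplasm, although at roughly 46 kDa some may enter nuclei.

On day 5, expect the same diffuse pattern, with essentially no bright foci in any of the three lines. Brightness will vary between cells and worms because the arrays are mosaic, and older animals will have more autofluorescent gut granules, which lie outside the muscle.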